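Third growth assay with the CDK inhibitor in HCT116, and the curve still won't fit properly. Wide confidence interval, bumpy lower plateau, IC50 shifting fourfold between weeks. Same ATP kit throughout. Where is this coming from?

My first suspect is the ATP readout, particularly if this is a CDK4/6 inhibitor. Arrested cells keep growing and contain more ATP each, so the signal understates the drop in cell number. That gives a shallow curve with a high, poorly defined bottom, and the fitted IC50 wanders with it. Arrest giving way to off-target killing at high doses can add bumps.

Next comes variation in growth. HCT116 doubles roughly every 18 to 20 hours, so small differences in seeding or timing change the IC50, especially if the controls reach confluence. Try 1,000 to 1,500 cells per well in 96-well plates, from a culture in log phase, and treat the next day for exactly 72 hours.

Third is dosing and plate handling. Look for precipitate in the top wells, use fresh single-use aliquots, match DMSO at 0.1% and fill the outer wells with PBS. Before reading, give the plate 30 minutes at room temperature, then add reagent, shake for two minutes and wait ten.

To separate these, dose two identical plates from one dilution series, using nine or ten threefold steps down from 10 µM in triplicate. Read one by ATP and the other by counting Hoechst-stained nuclei, and count a spare plate on dosing day. Clean counts with a poor ATP curve implicate the readout. A bump at the same dose in both suggests a second drug effect or precipitation, while bumps that follow plate position point to handling. Without an imager, use a DNA-based assay such as CyQUANT.

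The starting count also lets you calculate GR50, which corrects for differences in growth rate between weeks. For now, overlay your three existing curves and refit with the top fixed at 100% and a shared bottom. If the points overlap, much of that fourfold shift came from the fitting. If counts also give two phases or no plateau, report area under the curve over a fixed dose range instead of forcing an IC50.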